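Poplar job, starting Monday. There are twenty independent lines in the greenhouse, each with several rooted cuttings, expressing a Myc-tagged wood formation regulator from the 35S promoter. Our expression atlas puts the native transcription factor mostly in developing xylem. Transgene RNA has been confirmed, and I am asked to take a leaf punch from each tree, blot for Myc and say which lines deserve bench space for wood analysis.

What I harvest matters more than how I blot it. Even with 35S running, a transcription factor can be cleared from leaves and persist where its own gene is active. Punches could make me throw out good trees.

So I will sacrifice spare cuttings from a few lines, peel the bark and scrape the developing xylem. That goes on a pilot gel alongside leaves, both tissues from untransformed poplar, and transiently transfected protoplasts. The protoplasts only prove that detection works, since their heavy plasmid load may outrun degradation. Native expression is just a first guide, with thin evidence behind it, so the pilot decides. If leaves give dependable bands, punches will do. If only xylem does, I will compare every line in equally aged xylem.

For blanks, I will incubate the line's own leaf protoplasts in 50 µM MG132, with a DMSO control, sampling at zero, two and four hours. An inhibitor-dependent band would implicate the proteasome. Harsher extraction cannot undo losses before harvest.

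Finally, tags can weaken activity, so I want an untagged comparison before interpreting the wood.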